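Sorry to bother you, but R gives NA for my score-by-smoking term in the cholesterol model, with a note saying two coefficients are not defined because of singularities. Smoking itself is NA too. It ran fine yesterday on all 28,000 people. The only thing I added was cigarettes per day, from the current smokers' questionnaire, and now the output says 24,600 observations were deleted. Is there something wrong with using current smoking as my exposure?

Current smoking is fine as your exposure. Cigarettes per day was only asked of current smokers, so it's missing for everyone else, and R drops any row with a missing predictor. The remaining 3,400 people are all smokers, which makes smoking constant and score-by-smoking identical to the score. Those are your two NAs.

You can confirm this with `table(dat$smoking, is.na(dat$cigs))`, using your own variable names. The fix depends on your question:

- To test whether the score's effect differs between current smokers and everyone else, remove cigarettes per day. I'd keep yesterday's model as the main analysis.
- To include amount smoked, set cigarettes per day to zero for known non-smokers, leaving it missing for smokers who didn't answer. Then fit `chol ~ score * (smoking + cigs)` plus your covariates. If you first subtract the smokers' mean from smokers' values, keeping non-smokers at zero, the smoking terms compare an average smoker with a non-smoker.
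- To study dose among smokers alone, fit `chol ~ score * cigs` plus covariates in the 3,400, leaving out smoking status. Expect less power.

After refitting, check `nobs(fit)`. The first two options should bring you back to 28,000 or close to it.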